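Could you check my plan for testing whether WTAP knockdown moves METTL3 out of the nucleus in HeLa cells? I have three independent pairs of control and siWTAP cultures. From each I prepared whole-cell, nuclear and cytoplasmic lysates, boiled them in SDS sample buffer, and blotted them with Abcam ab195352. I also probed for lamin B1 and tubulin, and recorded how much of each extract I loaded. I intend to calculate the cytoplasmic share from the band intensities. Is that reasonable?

Yes, go ahead with the blots you have. The concern with ab195352 arises in immunofluorescence, where it stains nuclear METTL3 but largely misses the cytoplasmic pool. You separated the compartments physically and boiled the protein in SDS. On denaturing blots this antibody detects both pools, so you have no reason to replace it.

1. Check that lamin B1 is confined to the nuclear fractions and tubulin to the cytoplasmic fractions in both conditions. Nuclear contamination could otherwise resemble relocalization.
2. Measure the METTL3 bands within the linear range of detection, and subtract local background.
3. Divide each intensity by the proportion of that extract loaded. This gives a nuclear amount, N, and a cytoplasmic amount, C, for the same starting cells.
4. Calculate C / (N + C) for each culture, and compare control with siWTAP within each of your three pairs.
5. Use the whole-cell lanes to see whether total METTL3 also changed.

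If clean fractions show a cytoplasmic gain at the expense of the nucleus, you can report that as redistribution.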